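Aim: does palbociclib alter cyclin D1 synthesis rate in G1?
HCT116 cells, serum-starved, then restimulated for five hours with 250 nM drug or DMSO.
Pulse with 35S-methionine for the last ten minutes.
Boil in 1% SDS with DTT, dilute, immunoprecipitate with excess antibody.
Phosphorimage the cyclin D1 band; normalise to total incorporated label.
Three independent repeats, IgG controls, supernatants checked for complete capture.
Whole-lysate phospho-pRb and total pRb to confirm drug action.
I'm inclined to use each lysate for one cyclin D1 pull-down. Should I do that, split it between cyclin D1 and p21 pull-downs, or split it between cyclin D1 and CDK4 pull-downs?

Boiling in 1% SDS with DTT largely settles what the extra pull-downs could tell you. It takes apart cyclin D1, CDK4 and p21 complexes, and dilution is there to let the antibody work, with no expectation that the original complexes return. A p21 or CDK4 pull-down would therefore report labelling of that protein alone. Palbociclib's effects on those associations may be interesting, but these lysates can't show them.

Would either protein be useful as a reference? CDK4 is the drug's target and p21 responds to growth and stress signals, so neither can be assumed to hold steady. Total incorporated label already accounts for differences in methionine uptake and overall translation, giving you cyclin D1 synthesis relative to general protein synthesis. Another band might show that a second protein changes too, but you don't need that to answer your question, and splitting would halve the material for a signal limited by a short pulse.

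That pulse is worth keeping short, because cyclin D1 turns over quickly and a change in stability could pass for a change in synthesis. With a half-life of roughly twenty to thirty minutes, only about 10 to 15 percent of the newly labelled protein would be lost during ten minutes of labelling. Moderate stabilisation would have little effect, though a very small difference would be hard to attribute. Denaturation also prevents binding partners from hiding the epitope, while excess antibody and the supernatant check cover unequal recovery if the drug changes the total amount of cyclin D1.

HCT116 cells don't arrest perfectly on starvation, so you will have a G1-enriched population. Still, five hours of restimulation gives the arms limited time to diverge in cell cycle position, and neither additional pull-down would improve the synchrony. Drug action is already covered by phospho-pRb against total pRb, and band specificity by the IgG control.

Follow your inclination and use each lysate for one cyclin D1 pull-down.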